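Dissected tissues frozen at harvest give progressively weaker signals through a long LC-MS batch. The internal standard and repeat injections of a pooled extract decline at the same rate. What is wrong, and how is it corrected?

The instrument is most likely losing sensitivity as matrix builds up on the ion source. Because the internal standard and pooled extract fall together, the decline is analytical, and the batch is probably recoverable.

Divide each analyte area by its internal standard area and plot the pooled ratios against injection order. If they are flat, with a CV below about 15%, use those ratios. For compounds that still drift, fit a LOESS curve through the pooled injections, or a straight line if there are few, and correct each compound separately. Check the correction on pooled injections left out of the fit. Rerun samples that fell below the quantification limit, and if tissues were run in blocks, confirm the main differences with a randomized subset.

To confirm the cause, inject a fresh standard and compare it with the same concentration at the start of the batch. If it is low, clean the spray shield and cone or transfer tube, inspect the needle and inject again. Recovery points to fouling. If it stays low, check mass calibration and infuse the standard directly. A normal infusion signal implicates the injector or LC, while a weak one suggests dirty ion optics and a service visit. Shifting retention, broader peaks or rising pressure call for a column wash and a new guard.

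If the fresh standard is normal before cleaning, compare a newly thawed pooled aliquot with the one on the tray. A stronger signal from the new aliquot suggests degradation or adsorption in the vial, which a labeled internal standard can share. Keep the tray at 4 °C and load fewer samples at once.

Next time, dilute extracts as far as sensitivity allows, divert the salt front and final wash to waste, and randomize the order. Condition with five to ten pooled injections, then repeat one every six to eight samples. If drift remains severe, add solid-phase cleanup or split the batch, cleaning between runs.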